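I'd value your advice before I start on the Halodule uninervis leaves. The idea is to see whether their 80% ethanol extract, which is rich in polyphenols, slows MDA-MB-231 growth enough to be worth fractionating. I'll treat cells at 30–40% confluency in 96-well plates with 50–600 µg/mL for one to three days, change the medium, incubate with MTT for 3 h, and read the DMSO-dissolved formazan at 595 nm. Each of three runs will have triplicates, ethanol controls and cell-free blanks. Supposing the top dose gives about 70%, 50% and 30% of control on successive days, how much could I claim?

Polyphenols can reduce MTT directly, but your medium change removes most of the extract, and extract-matched cell-free blanks will reveal residual colour. Any remaining contribution would tend to hide inhibition, so it wouldn't explain your decline.

The extract could also suppress MTT reduction per cell. To explain everything, that suppression would have to persist after the medium change and deepen to 70% while the cells kept dividing normally, which is unlikely. Simple enzyme inhibition would give a more constant fraction of control. Your widening gap fits slower growth: with a doubling time of roughly 30 hours, complete arrest would give about 57%, 33% and 19%. Metabolic changes may shift the exact percentages, but probably not the conclusion.

You could claim that the extract reduces viable cell signal by MTT in a time-dependent way, most likely through reduced growth or survival, with half-maximal signal near 600 µg/mL at 48 hours. You couldn't yet distinguish arrest from killing or claim cancer selectivity. That potency is weak, as crude extracts are usually prioritised at tens of µg/mL. It supports at most a small exploratory fractionation, with a direct cell count at the top dose before you invest further.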